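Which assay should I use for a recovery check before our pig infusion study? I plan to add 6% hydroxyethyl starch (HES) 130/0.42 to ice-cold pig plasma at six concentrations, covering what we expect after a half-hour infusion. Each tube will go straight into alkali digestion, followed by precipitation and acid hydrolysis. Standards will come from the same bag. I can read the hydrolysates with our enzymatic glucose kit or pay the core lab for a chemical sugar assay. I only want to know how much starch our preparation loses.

Your kit is right for this job.

The time to worry is when the starch has circulated. An enzymatic assay detects only the unsubstituted glucose released from HES, so it reads low if the sample is more highly substituted than the calibrator. In pigs given a low-substituted HES over half an hour, it can already read about a fifth below a total-glucose assay when the infusion ends, probably because lightly substituted material is cleaved by amylase and cleared first.

Your starch goes into cold plasma and is processed immediately. It is undegraded, and it comes from the same bag as your standards. Samples and standards therefore contain the same fraction of detectable glucose, and calibration takes care of the rest.

1. Prepare the six spikes on ice, along with an unspiked plasma blank.
2. Immediately boil 1 ml of each with 0.5 ml of 35% KOH for 60 minutes.
3. Add 12 ml absolute ethanol, chill on ice for 60 minutes, and centrifuge at 3000 rpm for 60 minutes.
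4. Boil each pellet in 5 ml of 2N HCl for 50 minutes. Cool, neutralize with 5 ml of 2N NaOH, and filter.
5. Hydrolyze known amounts from the bag directly, matching the final volume. These standards skip digestion and precipitation, since losses shared by standards and samples would cancel out.
6. Read everything with the kit, subtract the plasma blank from the spikes, and convert to HES using the standards.
7. Calculate percent recovery as 100 × HES found / HES added.

If recovery is poor, look at pellet handling and check for interference from the plasma. When you get to samples from infused pigs, plan on measuring total glucose from the first draw onward. For these spikes, save the core lab's fee and use the enzymatic kit.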